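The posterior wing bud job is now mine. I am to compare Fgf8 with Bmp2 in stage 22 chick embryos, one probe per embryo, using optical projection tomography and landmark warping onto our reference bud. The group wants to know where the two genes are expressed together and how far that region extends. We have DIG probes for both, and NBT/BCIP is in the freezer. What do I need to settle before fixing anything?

The answer will sit right where ridge meets mesenchyme, and that is where I can least trust these maps. Fgf8 is restricted to the ridge, but dark NBT/BCIP signal ends up in the mesenchyme once warped. I could be measuring false overlap with mesenchymal Bmp2 and adding it to any real sharing in the ridge. The stain may obscure the outline used for landmarks, though that explanation is unproven.

So I need to order peroxidase-linked anti-DIG and an Alexa Fluor 568 tyramide kit, which keeps mapped Fgf8 closer to the ridge. I'll follow the kit, with larger volumes for whole embryos. Fixation has to change too: I'll drop the glutaraldehyde to limit autofluorescence.

Even then, warping won't reliably distinguish two layers in contact. I must reserve stage-matched embryos and hybridise neighbouring sections through the posterior margin with each probe. I'll use the maps to show the overall arrangement, and draw the shared region only where sections show both transcripts in the same part of one layer.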